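Protein interaction predictors are meant to find new binding partners, and are graded on their top guesses. A predictor can earn high marks simply by proposing that proteins bind themselves, which is true comparatively often. Any tally with a second source of points can reward the wrong quality.

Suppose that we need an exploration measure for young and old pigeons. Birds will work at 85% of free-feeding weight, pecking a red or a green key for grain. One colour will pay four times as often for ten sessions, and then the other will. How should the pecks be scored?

A count of lower-valued choices pools two kinds of event, so whichever group produces more of the unwanted kind will lead. Habitual pecks resemble the self-pairs, and could make the more set-in-its-ways age group appear more exploratory. Unlike self-pairs, they cannot be identified individually and removed.

After reversal, the lower-valued key is usually the old favourite, and habit may persist long after fitted values cross. Check for this as follows.

1. Identify each bird's favourite before reversal, and extract pre-choice values.
2. Use lower-value choices on the pre-reversal plateau as the cleaner measure.
3. Split post-reversal lower-value choices into old-key and new-key rates, with denominators.
4. Simulate groups differing only in habit, then only in randomness. If the analysis confuses them, report a "lower-value choice rate" with both interpretations.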